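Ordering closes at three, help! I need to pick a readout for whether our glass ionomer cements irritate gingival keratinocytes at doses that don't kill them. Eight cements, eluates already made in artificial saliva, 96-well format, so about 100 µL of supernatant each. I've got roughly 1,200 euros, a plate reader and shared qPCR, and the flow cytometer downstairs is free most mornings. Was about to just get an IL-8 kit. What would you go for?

Get the IL-8 kit. It's a sensible readout for sublethal irritation and suits your volume and plate reader. I'd order:

1. An uncoated human IL-8 ELISA set for at least five plates, such as ELISA MAX or DuoSet, plus any plates, buffers, substrate and stop solution not included. Allow roughly 500 to 800 euros. Precoated kits are easier, but you'd probably only afford two plates.
2. Resazurin, for about 100 euros or less, to show that the same cells are still viable after you collect the supernatant.
3. TNF-α or IL-1β as a positive control at 10 ng/mL, for about 150 to 250 euros if you can't borrow some.

IL-1α is the best addition if money remains, as it picks up cell damage. A flow bead panel is only worth it if you need several cytokines, and qPCR can wait if you freeze lysates from spare wells.

Before using the eluates, test blank saliva at 1, 2.5, 5, 10 and 20% against medium. Even salt-only saliva can raise keratinocyte IL-8 tenfold or more with normal viability, masking a cement effect, though yours may differ. Take the highest percentage that stays within control variability and leaves a clear positive control response. If none does, or it dilutes the eluates too far, remake them in culture medium.

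For the run, expose cells for 24 hours to that percentage of eluate and two twofold dilutions, holding total saliva constant, in triplicate, in three independent experiments. Include untreated cells and the matching saliva blank. With the pilot, controls and standards, that will use about five ELISA plates. Check the pH after dilution, since glass ionomer eluates can be acidic.

Freeze the supernatant as two 40 µL aliquots, and try a few samples, including the saliva blank, at 1:5 and 1:20 before running the rest. Look for a dose-related rise over the saliva control where viability stays above about 80%.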